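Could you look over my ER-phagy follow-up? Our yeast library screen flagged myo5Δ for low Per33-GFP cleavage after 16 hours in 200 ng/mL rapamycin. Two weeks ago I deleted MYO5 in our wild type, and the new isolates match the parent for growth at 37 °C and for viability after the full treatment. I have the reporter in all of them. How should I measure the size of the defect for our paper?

Your newly made knockouts survive the whole treatment, so go ahead with the 16-hour cleavage assay. Actin-patch hits cause trouble when a library strain owes its health to suppressors gained during passaging, and the remake then dies in rapamycin. Your survival check was done on fresh isolates, and their health fits the biology, since Myo3 covers much of Myo5's work. You have no need for a degron or an earlier endpoint.

Grow the independent isolates and the parent to log phase, with an atg40Δ strain as a defective control. Collect untreated samples, add rapamycin at your usual dose, and harvest at 16 hours. Blot for GFP, keeping both bands within the linear range of detection. For each lane, divide free GFP by the sum of free GFP and intact Per33-GFP, then normalize to the treated parent. Repeat with independent cultures on separate days.

Alongside this, measure bulk autophagy with Pho8Δ60 or GFP-Atg8. Reduced ER reporter cleavage with normal bulk autophagy would support a selective defect.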